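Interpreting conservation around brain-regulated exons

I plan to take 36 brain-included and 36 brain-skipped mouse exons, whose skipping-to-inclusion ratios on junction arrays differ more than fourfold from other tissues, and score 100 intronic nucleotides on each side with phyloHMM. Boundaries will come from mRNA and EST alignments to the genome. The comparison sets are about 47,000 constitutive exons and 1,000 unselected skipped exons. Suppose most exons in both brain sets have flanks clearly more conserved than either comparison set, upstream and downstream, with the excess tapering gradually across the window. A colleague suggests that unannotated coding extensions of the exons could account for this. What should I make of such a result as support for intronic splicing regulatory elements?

I start from what phyloHMM measures, which is slow evolution in aligned genomic sequence, whatever its cause. Reading that as intronic regulation assumes that the boundaries are right, and transcript coverage can be thinner for tissue-restricted exons.

Could coding extensions explain the pattern, then? An extension would usually affect one side of an exon and end fairly abruptly at another splice site. Averaging extensions of different lengths could produce a taper, but here most individual exons show excess conservation on both sides. Most of the 72 would need two unannotated extensions, each keeping an open reading frame, despite transcripts supporting the present boundaries. I find that implausible, although a few cases could exist and would show up through three-base periodicity in their substitutions.

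I also wonder about the model smoothing exon conservation into the intron. That can blur the nearest bases, but it affects both comparison sets too, and is unlikely to produce an excess extending across 100 nucleotides.

I would take the result as good evidence of constrained noncoding sequence around brain-regulated exons, beyond that typical of skipped exons, with splicing regulatory elements the likeliest explanation. Identifying the elements and showing that they confer brain specificity would still require motif analysis and minigene mutagenesis.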